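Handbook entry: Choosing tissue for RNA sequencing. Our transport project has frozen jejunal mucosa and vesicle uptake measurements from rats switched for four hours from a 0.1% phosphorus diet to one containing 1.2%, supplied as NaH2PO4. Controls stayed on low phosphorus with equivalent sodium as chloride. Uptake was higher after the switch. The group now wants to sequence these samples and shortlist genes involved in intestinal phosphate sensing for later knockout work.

Data like these arise when a single salt changes two exposures. Dihydrogen phosphate supplies acid as well as phosphate, and the chloride control matches only sodium. Sequencing could therefore nominate genes that respond to acid.

1. Label the stored samples as a NaH2PO4 diet comparison, because that is all they establish.

2. Prepare a pH-matched diet to separate the exposures. For 1.2% phosphorus at pH 7.2, begin with 41.3 g K2HPO4 plus 17.7 g NaH2PO4 per kilogram of base. Adjust until identically prepared slurries of blend and base agree.

3. Balance both cations, since the blend supplies nearly 2% potassium. Check urine pH and bicarbonate, because food pH does not guarantee equal acid loads.

4. Feed the low, acidic and blended diets concurrently, matching timing and recording intake. Reports conflict and acidity is an unproven cause, so test whether the rise survives. Confirm that renal uptake falls and urinary phosphate rises.

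5. Sequence all three groups. Shortlist genes responding to both high-phosphate diets, because changes confined to the acidic diet point to formulation.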